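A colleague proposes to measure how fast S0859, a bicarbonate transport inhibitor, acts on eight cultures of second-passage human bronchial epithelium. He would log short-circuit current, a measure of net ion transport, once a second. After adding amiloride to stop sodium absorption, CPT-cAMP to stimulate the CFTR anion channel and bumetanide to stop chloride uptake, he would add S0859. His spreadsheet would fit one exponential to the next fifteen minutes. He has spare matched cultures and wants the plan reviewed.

The start of the fit needs to change. In cultured human bronchial epithelium, S0859 produces a small, brief rise in current and then a modest fall. An exponential starting at addition blends these opposing responses, which can distort its time constant.

The rise persists when CFTR is blocked, so use the spare cultures to time it. Give them amiloride, 10 µM of the CFTR blocker CFTRinh-172, 100 µM CPT-cAMP and bumetanide, followed by S0859 or solvent alone. In the eight test cultures, wait for a steady current before adding S0859, and save CFTRinh-172 for the end. Plot secretion as positive, then choose the analysis.

1. If a transient appears, first try fitting only the data after it ends.
2. If the blocked trace returns to baseline, subtracting it is another option. This is approximate, since CFTR block may alter the transient's size.
3. If the blocked trace settles below baseline, subtraction would erase real inhibition. Omit the early window or use the plateau. S0859 still lowers current in pig bronchial cultures lacking CFTR, so this outcome deserves attention.
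4. If the blocked drug and solvent traces match and the test traces show no early rise, fit normally after mixing.

Use I(t) = I∞ + A·exp(−t/τ), where I∞ is the final plateau, A is the decaying amplitude and τ is an apparent time constant that includes drug access.

For plateau inhibition, divide the settled drop by total CFTR current, which is the stimulated current before bumetanide minus that left after CFTRinh-172. In the third case, give the absolute drop, because part of it is independent of CFTR.

These adjustments have not been validated for kinetics, so refit from a later start. Report τ if it holds steady. If it moves, or the transient covers most of the decline, report plateau inhibition alone.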